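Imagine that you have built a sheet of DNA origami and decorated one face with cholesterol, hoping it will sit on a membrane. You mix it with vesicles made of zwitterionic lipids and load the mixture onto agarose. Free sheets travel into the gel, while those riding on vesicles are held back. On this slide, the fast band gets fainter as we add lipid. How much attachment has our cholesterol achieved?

The usual approach keeps 10–15 mM magnesium everywhere to protect the origami, but magnesium also sticks DNA to lipid headgroups. You end up crediting cholesterol with the ion's work. Could you just add salt to the tube? Think about the well. Sodium drifts away, magnesium arrives from the tank, and the sticking can return.

So take magnesium out of four places: sample, vesicles, gel and running buffer. Wash the origami five times on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6. That much sodium can hold the fold together. Make your vesicles in the same solution, titrate up to 500 µM lipid, and run an ice-cooled gel in plain 0.5× TAE. Divide each free band's intensity by the no-lipid value and subtract the answer from one. That is your bound fraction.

Labs have had mixed success with this, so test it yourselves. Look at the washed sheets by atomic force microscopy, and make sure that sheets without cholesterol do not shift at your highest lipid concentration.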